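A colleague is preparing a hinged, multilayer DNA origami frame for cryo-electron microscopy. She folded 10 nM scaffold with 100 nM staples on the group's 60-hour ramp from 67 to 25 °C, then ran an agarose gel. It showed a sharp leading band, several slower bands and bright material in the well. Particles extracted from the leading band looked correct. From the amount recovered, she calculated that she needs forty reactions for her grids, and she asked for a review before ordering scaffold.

The order should wait, because her estimate treats the losses as a fixed property of the frame. The slower bands and bright well may come from the ramp itself. Complex origami can finish folding within hours, and continued warmth appears mainly to let finished particles stick together. Forty reactions would repeat that loss forty times.

She should first put one reaction in a temperature-controlled fluorometer, with excitation and detection both at 350 nm. After denaturing at 67 °C, she should lower the temperature by 1 °C every 30 minutes and note which steps raise the scattered intensity sharply, and how long each takes to level off.

Her new program is then 15 minutes at 67 °C, those steps alone, and rapid cooling to 4 °C. Fast steps need 10–30 minutes, and steps that keep climbing need about an hour.

The evidence for this is qualitative, so she cannot budget on a promised gain. She should run both preparations on one gel, image the extracted monomers, and recalculate the order from the new recovery.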